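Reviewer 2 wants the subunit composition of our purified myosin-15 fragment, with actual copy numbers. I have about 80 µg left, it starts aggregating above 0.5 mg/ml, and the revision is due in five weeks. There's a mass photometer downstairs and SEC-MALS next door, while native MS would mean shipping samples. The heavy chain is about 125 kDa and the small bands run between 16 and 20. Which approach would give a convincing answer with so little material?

I'd combine mass photometry with quantitative gel densitometry. Mass photometry constrains the total number of light chains, but can't distinguish proteins of 16 to 20 kDa within the complex, so the gel supplies their ratios.

- Spend about 5 µg on mass photometry, with three or more replicates at 10 to 20 nM and same-day calibration. Dilute immediately before measuring, since light chains can dissociate. If you see lighter species, compare with a mildly crosslinked sample. Subtract the exact heavy chain mass, including tags.
- Use about 20 µg for triplicate gels that resolve the small bands, with a fluorescent stain and standard curves of each purified light chain, because they stain differently. First pellet the motor with actin, without ATP, to remove free chains. Take the total per heavy chain from the mass, since calibrating that band against BSA can mislead.
- Have the small bands identified by LC-MS/MS if you haven't already.

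Report the copy numbers with uncertainties, and show that they add up to the measured mass. If you find fewer chains than IQ motifs, calmodulin may have washed off during purification, even in EGTA. Check whether adding it back before crosslinking raises the mass.

I'd skip SEC-MALS, since one good run could consume most of your sample without identifying the light chains. Native MS is best for resolving exact combinations, but the exchange into ammonium acetate risks aggregation. Reserve 30 µg and ask about a slot now, then ship by week two if the local results are ambiguous.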